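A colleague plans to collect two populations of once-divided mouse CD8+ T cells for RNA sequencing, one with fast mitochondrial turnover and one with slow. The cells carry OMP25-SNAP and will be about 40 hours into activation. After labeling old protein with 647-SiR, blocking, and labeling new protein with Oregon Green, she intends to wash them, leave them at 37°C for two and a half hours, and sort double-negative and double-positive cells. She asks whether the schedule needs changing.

The green signal left after a warm rest reflects both how much protein a cell made and how much it has since degraded. Essentially all once-divided cells in this system start out labeled. Autophagy then delivers tagged protein to lysosomes, and after two hours or more the cells with little old label have lost the new one too, while the remainder hold on to both.

That causes trouble when the question is which cells synthesize mitochondrial protein. A dark cell would be mistaken for one that made none, so such an experiment should be read as soon as washing ends.

Her populations, however, are meant to differ in turnover. Loss of label is exactly what pulls them apart, and two and a half hours allows enough time for it. Sorting directly after the wash would leave her with nearly every cell green and would remove the separation she needs.

The schedule is sound. She should keep the rest, sort live, once-divided cells as planned, and record the double-negative fraction as fast turnover and the double-positive fraction as slow.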